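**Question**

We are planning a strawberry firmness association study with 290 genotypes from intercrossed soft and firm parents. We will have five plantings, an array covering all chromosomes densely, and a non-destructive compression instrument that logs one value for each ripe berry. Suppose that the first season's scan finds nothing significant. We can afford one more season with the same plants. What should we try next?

**Best answer**

People will tell you to add markers, but your coverage is already dense.

Consider instead that your phenotype summarises a layered structure. Summaries pull an effect towards zero when just a portion of the material shows it. In yeast two-hybrid work, two proteins that really bind may trigger a signal in only a handful of colonies (why is unknown), and pooling those with the silent majority makes the result unconvincing.

Your instrument probably does its own pooling, of skin, flesh, size and turgor. Unlike silent colonies, these components can also oppose each other, since some markers go with stronger skin but softer flesh. An empty scan could then persuade you to abandon a perfectly mappable population.

I would change the phenotype, and preferably from the first season. Separate hand scores can reveal associations where compression finds none, although this hasn't been shown widely across sites or instruments. Calibrate your scorers as a group, with a thumb rub for skin and a light squeeze for flesh, each on nine points. Do three berries per plot on harvest day, and fit each trait with random effects for scorer and date. Then compare methods on heritability and on prediction across roughly 100 random 80:20 splits. A positive correlation between hand and machine isn't enough: keep both scores primary until the machine equals them on those two tests.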